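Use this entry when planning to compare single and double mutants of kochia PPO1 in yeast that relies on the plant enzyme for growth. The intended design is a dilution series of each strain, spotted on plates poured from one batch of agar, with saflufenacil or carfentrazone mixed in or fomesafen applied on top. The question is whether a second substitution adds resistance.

One batch means one pH, which can mask differences between mutants.

1. Split it. Saflufenacil inhibits better at pH 3, whether through uptake, stability, solubility or efflux, and carfentrazone better at pH 6.
2. Test wild type first at those pH values, with 500 µM and 100 µM respectively. These doses spare resistant variants, and may be reducible.
3. Assay fomesafen on enzyme or plants, since this potent inhibitor fails atop agar at either pH.
4. Compare mutants only where wild type is suppressed, because growth elsewhere cannot establish resistance.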